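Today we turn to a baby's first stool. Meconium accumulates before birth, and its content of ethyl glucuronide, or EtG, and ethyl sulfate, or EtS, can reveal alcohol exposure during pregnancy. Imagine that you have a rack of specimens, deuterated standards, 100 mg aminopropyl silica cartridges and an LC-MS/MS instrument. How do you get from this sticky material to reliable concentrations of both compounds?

Your pKa table cannot tell you where the matrix elutes. Ammonia in methanol looks excellent with standards, yet releases heavy interferences from meconium. Methanol with 5% formic acid brings off EtG and impurities together. You get selectivity by changing the solvent and then raising the acid in stages.

Mix your solutions fresh, by volume. Homogenize 200 mg of meconium with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Halve that acetonitrile and you can expect to lose about half your analyte. Condition the cartridge with 1 mL methanol and then 1 mL of 1% aqueous formic acid. Load the supernatant, wash with 1 mL methanol and apply vacuum for three minutes.

Now come the steps that matter most. Collect EtS in 1 mL of five parts 25% ammonium hydroxide to ninety-five parts acetonitrile. With acetonitrile, EtG and the impurities stay behind, probably through hydrophilic interactions. Next, pass 1 mL of 1% formic acid in methanol. The impurities leave, and EtG holds on. Keep that order, because this wash is only established after ammonia. Follow with 1 mL methanol, discard both washes and dry for three minutes. Then collect EtG in a second vial with 1 mL of 3% formic acid in methanol.

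Evaporate each vial under nitrogen at 50 °C. Pool them wet and you make ammonium formate, which suppresses your signal. Once dry, they can share 100 µL of 0.1% aqueous formic acid for injection.

The evidence is limited to one laboratory and one sorbent brand, so assay every fraction from spiked meconium yourself. Should EtG appear in the acid wash, cut its strength or volume. Finally, calculate the matrix effect as 100 × (B/A − 1), where B is the response in blank extract spiked after cleanup and A is the response in solvent. It can still exceed 20% either way, so use matrix-matched calibrators.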